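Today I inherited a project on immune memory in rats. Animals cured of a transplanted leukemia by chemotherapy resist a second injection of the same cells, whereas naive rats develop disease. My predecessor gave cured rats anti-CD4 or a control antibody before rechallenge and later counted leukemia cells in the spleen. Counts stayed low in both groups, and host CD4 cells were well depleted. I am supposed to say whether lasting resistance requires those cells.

Each spleen count is what remains after leukemia growth, immune attack and anything the antibody does to the leukemia itself. If these cells carry CD4, a rat could lose its immunity and still have a low count because the injected antibody took over the killing. Good host depletion cannot tell me which happened, so for now my answer is undetermined.

I will start by staining the rechallenge stock with the depleting clone, alongside rat splenocytes and an isotype, with Fc blocking and dead cells excluded. I also want leukemia from untreated rats, with host lymphocytes gated out, in case CD4 appears only in vivo.

If it stains, I will switch to transfers, which I must validate in these rats. Naive recipients will get negatively selected T cells from cured or control donors, with or without the CD4 fraction, before challenge. The leukemia then never meets a depleting dose.

If it does not stain, I can deplete as before, adding naive rats under both antibodies, and ask whether depletion narrows the gap in mean log counts between naive and cured animals.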